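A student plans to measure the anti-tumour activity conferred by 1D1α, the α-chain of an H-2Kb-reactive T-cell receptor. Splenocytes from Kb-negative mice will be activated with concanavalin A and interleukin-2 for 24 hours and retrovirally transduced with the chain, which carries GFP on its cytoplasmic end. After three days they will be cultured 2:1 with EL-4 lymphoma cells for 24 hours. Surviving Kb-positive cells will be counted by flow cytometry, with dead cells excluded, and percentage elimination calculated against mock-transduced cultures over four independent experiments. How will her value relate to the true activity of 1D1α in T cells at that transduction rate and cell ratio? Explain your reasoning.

The introduced α-chain must pair with each cell's own β-chain, assemble with CD3 and reach the surface. Cells in which that pairing recognises Kb can then kill EL-4, which is Kb-positive. Because the splenocytes lack Kb, counting live Kb-positive cells cleanly measures surviving tumour cells.

The mock cultures matter because activated splenocytes from Kb-negative mice already include alloreactive cells and have some nonspecific killing activity. Both groups receive the same concanavalin A and interleukin-2, so the comparison accounts for this background.

Could GFP make the chain behave differently from the untagged version? It would have to interfere with folding, pairing, antigen recognition or signalling. Folding, β-chain pairing and recognition depend on the extracellular domains, while assembly with CD3 depends largely on transmembrane and membrane-proximal contacts. GFP folds independently on the cytoplasmic side, away from these. The α-chain's own tail is only a few residues long and has no signalling motifs, since CD3 and the ζ-chains transmit the signal. A modest change in surface level is possible, but T cells need to engage only a small number of receptors to kill, so this is unlikely to alter elimination appreciably over 24 hours.

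Not every cell will be transduced, and not every β-chain will be a productive partner. Those limits are part of the activity being measured at this transduction rate and ratio, so they do not bias it. Percentage elimination is 100 × (1 − survivors with 1D1α cells ÷ survivors with mock cells), and the four experiments show how much it varies.

**Her value should be a fair estimate of the true activity of 1D1α under those conditions, within ordinary experimental scatter.**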